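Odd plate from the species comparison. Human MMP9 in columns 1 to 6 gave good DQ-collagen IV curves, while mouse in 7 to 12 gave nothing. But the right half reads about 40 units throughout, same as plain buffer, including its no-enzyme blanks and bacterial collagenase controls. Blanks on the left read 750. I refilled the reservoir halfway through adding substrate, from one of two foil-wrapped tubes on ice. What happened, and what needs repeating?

The right half almost certainly received no substrate. Intact DQ-collagen IV has its own background, the 750 on the left, so blanks reading the same as buffer mean the dye is missing. Inactive mouse enzyme would still have read about 750. Most likely the second foil-wrapped tube held buffer or another reagent, or was a dilution that never had the stock added. The plate tells you nothing about mouse MMP9 yet.

1. Read a sample from each tube beside buffer, at the assay dilution and the same gain. Real substrate should give about 750, and the wrong tube about 40.
2. If both fluoresce, check the well volumes on the right, since low volume would mean a dispensing failure. If those are normal too, check that the reader protocol treats both halves alike by moving liquid from a left blank into an empty well or rereading with the plate rotated.
3. If you still have the plate, add verified substrate to a right-hand collagenase well and a mouse well. An immediate jump in background followed by a rise in the collagenase well confirms the diagnosis. Treat any mouse curve as a preview only, because the enzyme has been sitting warm and the wells contain an unknown addition.
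4. Repeat the comparison with both species on one fresh plate, including blanks and collagenase controls. The human curves are valid on their own, but a fair comparison needs the same substrate mix and timing. Use freshly activated enzymes at matched molar concentrations, and add a few DQ-gelatin wells for each so that a weak collagen result can be distinguished from poor activation. DQ-collagen IV is human collagen, and even active mouse MMP9 may leave it at the 750 blank, though that isn't firmly established. If yours does while cleaving gelatin, compare the two enzymes on gelatin or a quenched peptide instead.

For the repeat, make one labelled tube of substrate for the whole plate with 15 to 20% extra, and interleave the species by column so that a dispensing error cannot look like a species difference. Check the first read before walking away, as every substrate well should already be well above buffer.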